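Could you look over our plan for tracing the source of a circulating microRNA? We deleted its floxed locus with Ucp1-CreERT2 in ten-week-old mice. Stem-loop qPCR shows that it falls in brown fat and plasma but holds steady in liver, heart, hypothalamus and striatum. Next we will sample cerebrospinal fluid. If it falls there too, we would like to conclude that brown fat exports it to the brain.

That conclusion requires checking the tissue that makes most of the fluid. Ucp1-CreERT2 can recombine in a small fraction of choroid plexus cells while hypothalamic and striatal measurements stay normal, so a decline might have a local origin.

Map the driver before picking further qPCR samples, since even a long organ list can omit a tiny structure. Breed it to Rosa26-tdTomato and induce at ten weeks with your usual dosing and housing temperature. Keep Cre-negative mice for background and untreated carriers for leakiness. Scan the organs under a fluorescence stereomicroscope, then cut sections, preserving the plexus within the ventricles.

In your floxed mice, isolate each site that the reporter marked and run PCR for the recombined microRNA locus. Reporters can recombine more easily than other alleles, so red cells are only candidates. If the plexus both expresses the microRNA and carries the deletion, confirm your result by deleting locally in brown fat.

Name the choroid plexus when you describe specificity. Evidence for labeling there is sparse and qualitative, and it demonstrates no effect on the fluid.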